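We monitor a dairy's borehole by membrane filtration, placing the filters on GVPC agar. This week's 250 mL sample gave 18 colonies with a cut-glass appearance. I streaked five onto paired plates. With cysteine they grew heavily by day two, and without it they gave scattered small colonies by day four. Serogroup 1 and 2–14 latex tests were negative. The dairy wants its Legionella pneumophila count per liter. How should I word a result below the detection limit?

A report of "not detected" could clear a borehole that contains L. pneumophila. Certain environmental strains manage slow, sparse growth without cysteine and also miss both latex reagents. Those traits belong to the isolate, so they can mislead you after filtration too.

1. Keep the plates and enter the five isolates as presumptive L. pneumophila. Another cysteine-free passage cannot exclude them, because the growth can persist.
2. Run each in duplicate by MALDI-MS, accepting an L. pneumophila match with at least one score above 2.00. A result of "no identification" leaves the question open.
3. Use mip qPCR for unresolved isolates, or as your first test if it is easier to obtain. Identification by either method confirms the species.
4. Multiply 18 by the fraction confirmed, then by four, to obtain CFU per liter. Without species testing, label the count presumptive.

If your prescribed method demands cysteine dependence, give that result beside the identification. Nobody can yet say how common these strains are in your area, so let the species tests decide.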